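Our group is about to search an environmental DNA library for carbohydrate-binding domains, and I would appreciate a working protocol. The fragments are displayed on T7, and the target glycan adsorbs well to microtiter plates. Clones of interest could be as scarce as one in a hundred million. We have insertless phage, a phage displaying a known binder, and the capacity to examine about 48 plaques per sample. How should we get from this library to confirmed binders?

Set the number of rounds from the rarity of your clones, which here means planning eight. Net enrichment on glycan-coated wells may be only 10- to 15-fold per round despite multivalent display and sugar elution. The usual three or four rounds would leave your clone well below 0.1%, beyond the practical reach of 48 plaques.

1. **Do the calculation.** Use n = log(target odds / starting odds) / log(E). Odds are f/(1−f) for clone fraction f, and E is the enrichment across a whole round, amplification included. Going from 10⁻⁸ to 10% requires six or seven rounds at these rates.

2. **Calibrate E.** The suggested range rests on narrow evidence. Dilute your known binder into insertless phage at 10⁻⁴, 10⁻⁶, and 10⁻⁸, track it by plaque PCR over successive rounds, and recalculate n.

3. **Block the coated wells.** Switch between 3% BSA and 5% skim milk every two rounds to discourage phage that bind the blocker.

4. **Bind the library.** Begin with about 3,000 copies of each clone. Incubate overnight at 4°C the first time, and for two hours at 37°C in later rounds.

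5. **Wash.** Use six washes of buffer with Tween, followed by three without it.

6. **Elute.** Add competing sugar for one hour at 37°C, such as 100 mM fucose for a fucose binder. Titer a little, amplify the remainder, and archive every round.

7. **Monitor the inserts.** Look for recurring sizes and sequence them, because titer alone is insufficient. Your chance of seeing a clone is 1−(1−f)⁴⁸, so early blanks are no reason to quit.

8. **Verify with purified protein.** Prefer a multivalent assay such as a glycan array, since affinities may be micromolar to millimolar. Some enriched clones will not bind detectably, and the eluting sugar is an unreliable guide to specificity.

You may end with a few sequences, mainly from abundant organisms, and further rounds cannot save an outcompeted clone. A higher measured E or a deep-sequencing readout could justify stopping sooner.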